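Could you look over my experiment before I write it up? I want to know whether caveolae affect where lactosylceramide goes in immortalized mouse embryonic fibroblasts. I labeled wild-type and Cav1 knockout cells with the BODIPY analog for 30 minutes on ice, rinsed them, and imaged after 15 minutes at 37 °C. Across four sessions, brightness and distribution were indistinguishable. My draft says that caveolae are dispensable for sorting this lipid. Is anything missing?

You still need to challenge the cells with hours of excess lipid. Your result is expected even if sorting is defective, since caveolae internalize slowly and faster pathways probably dominate those first minutes.

1. Leave 5 µM albumin-complexed probe on both genotypes for 3 hours at 37 °C. This is the change that matters most.
2. Rinse and give them 1 hour in probe-free medium at 37 °C, adding 20 nM LysoTracker Deep Red toward the end.
3. Image live, subtract background, and calculate the share of each cell's BODIPY signal inside the LysoTracker mask. Shift one channel by more than a punctum's width to estimate accidental overlap.
4. Measure retained fluorescence by flow cytometry.
5. Run your current protocol alongside. Agreement there argues against unequal labeling or early trafficking.

Look for a perinuclear pool in wild type, and for bright lysosomal spots and greater retention in knockouts. Not every lab sees this, so test several clones and ideally add caveolin 1 back before revising your draft. Any defect you find applies to loaded cultures and says nothing about initial uptake rates.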